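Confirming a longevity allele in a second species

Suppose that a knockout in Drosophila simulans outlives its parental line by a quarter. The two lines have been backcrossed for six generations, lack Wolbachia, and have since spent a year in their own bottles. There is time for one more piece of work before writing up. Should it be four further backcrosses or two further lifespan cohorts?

Either choice could end with the gene being credited for a sick control. In D. melanogaster, an unnoticed infection in one separately kept stock can shorten its life, and the resulting gap survives both backcrossing and repetition. Nora virus is the likely agent, though other microbes may be responsible. In D. simulans this is a risk to check, and checking is cheap.

Test both lines for Nora virus by RT-qPCR, with a positive control and a host reference gene. Pool flies aged beyond three weeks under assay conditions, because routine stocks often have low titres. Also compare the parental line's lifespan with that of another D. simulans wild type.

If either line is positive, bleach embryos of both. Try this first, too, if the parent is negative but unusually short-lived. The melanogaster recipe is 3% bleach for 3 minutes and two 1-minute rinses in distilled water, followed by rearing on ordinary food. Retest the descendants, then measure bleached and unbleached flies together.

Spend the time on this check, and drop the claim of a direct effect on aging if cleaning closes the gap.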